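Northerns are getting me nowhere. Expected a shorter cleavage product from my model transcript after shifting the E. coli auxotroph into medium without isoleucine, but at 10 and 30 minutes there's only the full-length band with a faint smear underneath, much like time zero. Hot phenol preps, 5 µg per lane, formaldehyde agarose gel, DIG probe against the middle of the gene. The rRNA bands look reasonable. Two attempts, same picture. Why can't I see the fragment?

My best bet is that the fragment is destroyed as fast as it forms. Cleavage at a stalled ribosome leaves an upstream piece without a stop codon, and once tmRNA releases that ribosome, exonucleases quickly remove the RNA. These are the causes I'd work through, in order.

1. The fragment is unstable. Repeat in an ssrA deletion, or move the Keio smpB deletion into your auxotroph by P1 transduction. Such fragments are often only visible without tmRNA rescue. Sample at 0, 2, 5, 10 and 30 minutes to catch an early peak.

2. The probe misses it. A central probe may lie downstream of the cut, and ribosomes may stall at the first few isoleucine codons. Reprobe your existing membrane for the 5′ end, ideally with a DIG riboprobe for sensitivity.

3. The cells aren't starving sharply enough. Filter them, wash with warm isoleucine-free medium and check that growth stops against an add-back control. Leave out casamino acids. Stopped growth alone doesn't prove that charged tRNA is scarce enough for prolonged stalling, so try a harsher treatment before trusting a negative. Mupirocin at about 100 µg/mL gives an independent test by blocking isoleucyl-tRNA charging.

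4. The gel hides it. Work out the expected sizes from the isoleucine positions. For products below about 500 nucleotides, run 10 µg on a 6% polyacrylamide urea gel and electroblot. Cuts near the 3′ end may merge with the full-length band, while cuts at scattered codons give a smear. A short reporter with one cluster of isoleucine codons solves both problems.

For the next attempt, compare the parent and rescue mutant, each fed, starved and treated with mupirocin, using the 5′ probe. Harvest straight into one eighth volume of ice-cold 5% phenol in ethanol so that decay stops before the spin.

If you can, include briefly induced RelE as a positive control for cleavage. If that gives fragments but the starved mutant doesn't, even with mupirocin, your transcript may simply stall without much cutting. Primer extension or 3′ RACE would then be the way to look for rare ends.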